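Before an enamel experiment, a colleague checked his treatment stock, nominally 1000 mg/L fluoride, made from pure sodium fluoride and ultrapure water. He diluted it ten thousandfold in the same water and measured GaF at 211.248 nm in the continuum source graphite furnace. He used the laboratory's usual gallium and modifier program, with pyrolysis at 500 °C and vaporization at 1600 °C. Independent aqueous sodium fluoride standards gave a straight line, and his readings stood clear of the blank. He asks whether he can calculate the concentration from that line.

Yes, he can. Vaporizing at 1600 °C causes bias when samples bring calcium or phosphate into the furnace. Calcium then lowers recovery, probably by forming CaF, and phosphate's overlapping spectrum grows, which is why such samples are run near 1300 °C. His stock, however, contains only sodium fluoride and water and has not yet touched enamel. Sample and standards have the same composition, so any sensitivity lost at the higher temperature is lost equally from both. He needs neither a new program nor standard addition.

He should finish in the ordinary way:

1. Confirm that the blank, standards and sample all received the same injection volume, gallium dose, modifiers and heating program.
2. Look in the stored spectra for the gallium line near 211.20 nm, which shows that the reagent was in excess.
3. Review the blanks. Even very pure gallium salt can contribute a few hundredths of a milligram of fluoride per litre, so a small, steady signal is normal. A raised blank after the top standard would suggest carryover.
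4. Subtract the blank from each standard's integrated absorbance and fit the line within the linear range, which extends to roughly 0.4 mg/L. His nominal 0.1 mg/L dilution should be bracketed by standards.
5. Calculate c = (A_sample − A_blank)/slope for each replicate, and take the mean.
6. Multiply by 10,000 to obtain the stock concentration, and report it as fluoride with the replicate spread. Parallel readings can differ by about 10%, so one slightly low value does not show that the stock was made incorrectly.

If those routine checks are satisfactory, he can label the bottle with the measured concentration and begin his experiment.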